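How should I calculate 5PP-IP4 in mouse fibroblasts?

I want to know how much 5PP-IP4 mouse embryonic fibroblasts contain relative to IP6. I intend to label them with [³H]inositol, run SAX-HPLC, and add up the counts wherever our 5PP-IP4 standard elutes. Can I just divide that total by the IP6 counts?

Best answer: First find out how much of that peak depends on IP6 kinases. In HCT116 cells, deleting IP6K1 and IP6K2 makes IP7 and IP8 undetectable, yet a much smaller peak persists at the 5PP-IP4 position. Matching a standard therefore doesn't guarantee purity. Whether fibroblasts or your gradient behave similarly is an open question, which you can settle with a control.

Label matched fibroblasts lacking every IP6K they express alongside your wild type. The null should have no detectable IP7 or IP8, with IP6 and the major IP5 unchanged. Run radiolabeled I(2,3,4,5,6)P5 as well as 5PP-IP4, confirm that they resolve, and give each its own integration window. That minor IP5 peak grows in the HCT116 knockout, so a shared window could disguise a loss.

Normalize to lipid counts and calculate R, the null-to-wild-type ratio at the 5PP-IP4 position. If the null reaches baseline, use your original calculation. Otherwise, multiply the wild-type peak by 1 − R before dividing by IP6, call the result net IP6K-dependent signal, and list the remainder as unidentified.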